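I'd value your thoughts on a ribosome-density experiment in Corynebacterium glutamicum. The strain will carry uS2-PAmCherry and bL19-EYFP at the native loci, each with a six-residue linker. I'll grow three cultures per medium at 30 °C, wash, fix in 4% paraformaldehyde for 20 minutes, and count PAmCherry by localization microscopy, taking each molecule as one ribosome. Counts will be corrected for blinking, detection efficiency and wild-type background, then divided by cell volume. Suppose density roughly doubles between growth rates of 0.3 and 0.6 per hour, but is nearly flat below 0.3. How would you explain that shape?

Let's write down the balance first. In steady growth, growth rate times protein concentration equals ribosome density times the active fraction times elongation speed, neglecting turnover. If protein concentration stays similar, doubling both growth rate and density means that output per ribosome is constant. If growth falls while density holds, output per ribosome must fall.

Before we accept that, could we be counting uS2 outside ribosomes? To manufacture the plateau, with true density falling threefold between 0.3 and 0.1 per hour, about two thirds of the tagged protein would have to be free in the slowest cultures. That is unlikely for a protein expressed from its native locus, since bacteria coordinate ribosomal protein production with rRNA and generally keep free pools small. Under-incorporation is also limited because the fusion is the only source of an essential protein, and a constant shortfall would leave the shape intact. Our bL19-EYFP signal offers a convenient comparison from the other subunit.

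We might also wonder about maturation, since faster-growing cells contain more young, dark PAmCherry. With a maturation half-time of roughly half an hour, the visible fraction would be about 93% at 0.1 per hour, 82% at 0.3 and 70% at 0.6. Any uncorrected part would soften the slopes modestly, but it could not hide a threefold change or create the doubling.

So we should read the shape as real. Above 0.3 per hour, the cells grow faster mainly by making more ribosomes, each working at a similar rate. Below it, they maintain a floor of ribosomes and get less from each, through slower elongation, a larger idle fraction or both. At 0.1 per hour, average output would be roughly a third of that at 0.3. The spare capacity plausibly allows quick recovery when nutrients return, and measuring elongation speed would distinguish slow ribosomes from idle ones.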